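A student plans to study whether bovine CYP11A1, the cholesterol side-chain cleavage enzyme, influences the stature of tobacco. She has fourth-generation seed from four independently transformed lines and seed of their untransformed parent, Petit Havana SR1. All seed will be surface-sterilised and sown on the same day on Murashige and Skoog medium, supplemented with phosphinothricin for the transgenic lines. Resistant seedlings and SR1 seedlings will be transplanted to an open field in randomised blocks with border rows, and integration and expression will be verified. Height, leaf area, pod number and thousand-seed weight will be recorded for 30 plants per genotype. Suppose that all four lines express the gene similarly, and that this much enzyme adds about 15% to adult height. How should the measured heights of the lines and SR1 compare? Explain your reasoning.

Let's trace what differs between these plants besides the enzyme. Only the transgenic seedlings meet phosphinothricin, so we have genotype confounded with early treatment. The herbicide inhibits glutamine synthetase, and incomplete protection could slow the seedlings. But resistant plants inactivate it by acetylation and normally grow well, and exposure ends at transplanting. To cancel a 15% gain, we would need a lasting height loss of about 13%. Nearly all stem growth happens later, in the field, so a small early setback is more likely to delay maturity slightly than to shorten the adult that much. She could remove this difference by sowing confirmed homozygous lines on plain medium.

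Next we might worry about insertion effects or changes inherited from tissue culture. These could shift one line, but are unlikely to shift four independent lines alike. Several generations of selfing should cost little, since SR1 is already inbred.

So we expect all four lines to average roughly 15% taller than SR1, with some scatter between lines. If SR1 reaches 100 cm, for example, they should reach about 115 cm, measured once all genotypes have finished elongating.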